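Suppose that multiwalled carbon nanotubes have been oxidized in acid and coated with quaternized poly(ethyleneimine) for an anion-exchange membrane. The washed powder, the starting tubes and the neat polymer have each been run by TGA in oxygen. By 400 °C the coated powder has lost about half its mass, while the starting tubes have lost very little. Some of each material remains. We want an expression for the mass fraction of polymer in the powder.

Begin with what the instrument weighs. One gram of powder contains w grams of polymer and 1 − w grams of tubes. If these lose fractions p and t of their masses, the total loss is

L = wp + (1 − w)t.

Solving for w requires t, which is usually borrowed from the bare-tube run. But polyamine-coated tubes appear to burn with their coating at temperatures where bare tubes are stable. The real t is then much larger than the blank suggests, and the burned carbon is assigned to polymer, which can inflate w two- to threefold. Neither separate control contains this interaction, so we have one equation with two unknowns.

We need a quantity that adds up regardless of when each component burns. Nitrogen mass does:

N_coated = wN_polymer + (1 − w)N_tubes.

Rearranging gives

w = (N_coated − N_tubes)/(N_polymer − N_tubes).

The procedure follows from the terms.

1. Wash away free polymer and nitrogen-containing reagents or solvents, which would count as coating, and dry thoroughly.
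2. Measure nitrogen mass percentages in replicate by CHN analysis of the coated powder, the starting oxidized tubes and the exact quaternized polymer applied. Quaternization and counterions change N_polymer.
3. Confirm that the numerator clearly exceeds the replicate scatter.
4. Calculate w, and take 1 − w as the tube fraction. Hypothetical values of 2.4% for the powder, 0.2% for the tubes and 10.2% for the polymer give 22% polymer and 78% tubes.
5. Compare with TGA. A loss well above w plus the bare tubes' contribution points to early burning.

The derivation assumes that bound and neat polymer have the same composition. It requires nitrogen in the coating and loses precision if the support is nitrogen-rich. Early burning has been inferred from only a few related materials, so no fixed correction factor is justified. To check your own value, subtract the polymer found in the supernatant and washes from the amount added.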